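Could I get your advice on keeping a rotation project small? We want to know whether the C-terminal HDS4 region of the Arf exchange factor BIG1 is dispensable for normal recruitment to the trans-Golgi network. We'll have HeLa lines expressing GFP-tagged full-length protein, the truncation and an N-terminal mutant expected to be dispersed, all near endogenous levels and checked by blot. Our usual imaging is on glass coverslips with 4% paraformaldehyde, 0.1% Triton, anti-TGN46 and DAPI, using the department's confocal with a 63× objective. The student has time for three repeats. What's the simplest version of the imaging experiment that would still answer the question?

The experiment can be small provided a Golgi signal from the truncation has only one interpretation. On a fixed coverslip it could have two. BIG1 cycles between cytosol and membranes, so a crisp Golgi might mean normal recruitment, or weak recruitment with the soluble background lost during permeabilization. Nothing in your plan measures what survives, and the blot only reports total protein.

That gives a reason for doubt, but how much it matters is known only from experiments on such proteins, and the evidence is limited. A severalfold defect can disappear in fixed cells while another mutant still looks convincingly dispersed. Processing can also erase true localization. Labs see different errors with different constructs, so treat this as a risk to test for each of yours.

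The simplest sound version is to image all three lines alive at 37°C with a red Golgi marker, three times. Measure the fraction of each cell's background-subtracted GFP within the marker mask, in about 25 cells per line. In one repeat, apply your usual staining afterwards for comparison. Let the live fraction decide: a match to full length supports dispensability in these cells, and a consistent drop means HDS4 contributes.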